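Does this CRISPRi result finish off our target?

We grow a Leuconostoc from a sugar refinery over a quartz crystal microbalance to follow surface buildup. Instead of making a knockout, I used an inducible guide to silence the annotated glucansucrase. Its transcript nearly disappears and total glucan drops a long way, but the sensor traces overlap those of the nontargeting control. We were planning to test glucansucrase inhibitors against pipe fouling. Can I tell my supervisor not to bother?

Best answer: Not yet. Silencing one gene has the same blind spot as deleting it. You have found a major source of glucan, but another glucansucrase could make a small fraction that anchors the cells. An inhibitor that hits both might work well. Compare Acinetobacter baumannii, where polyphosphate falls without PPK1B, yet biofilm falls without its weaker paralog, PPK1A.

1. Search your own genome by protein similarity, list other enzymes that make glucan, and establish which genes your guide silences.
2. Give each copy a specific guide and record glucan and buildup separately. Above all, keep knockdowns whose glucan looks normal.
3. If no single guide changes buildup, silence the copies together.
4. Treat the control and every knockdown with vehicle or an inhibitor verified against each purified enzyme, at a dose that spares growth. Fit buildup = knockdown + treatment + knockdown × treatment, with Tukey comparisons.

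The relevant knockdown should resemble the treated control and respond little further, while remaining above the sensor's floor. Experience across labs is mixed, so check any hit with an independent guide.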